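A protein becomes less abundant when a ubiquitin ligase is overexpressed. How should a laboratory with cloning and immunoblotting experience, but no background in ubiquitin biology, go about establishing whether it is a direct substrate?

First show that the ligase speeds the protein's degradation, then test ubiquitination with purified components, which is the strongest evidence of directness. Work in this order so that cheap experiments can stop you early.

1. Compare empty vector, wild-type ligase and an equally expressed inactive mutant. Mutate the catalytic cysteine of a HECT or RBR ligase, or the E2-binding surface of a RING. Run qPCR too, since a matching mRNA drop suggests an indirect effect.

2. Measure half-life using 50 µg/ml cycloheximide over zero to eight hours. Separately, test rescue with 10 µM MG132 for four to six hours (proteasome) or 100 nM bafilomycin A1 (lysosome).

3. Deplete the endogenous ligase with two siRNAs or CRISPR. Stabilization argues against an overexpression artifact, although redundant ligases can mask it.

4. Test binding by co-immunoprecipitation. The inactive mutant often works best because it binds without destroying the substrate.

5. Coexpress His-ubiquitin and the target with each ligase construct, add MG132, and purify on nickel resin in 6 M guanidine. Wash into urea buffer, since guanidine precipitates with SDS, then blot for the target. Look for a ladder or smear that increases with active ligase. Denaturation ensures that the ubiquitin is on the target itself.

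6. Incubate about 0.5 µM each of purified target and ligase with 100 nM E1, 1 µM E2, 50 µM ubiquitin, 2 mM ATP and 5 mM magnesium chloride at pH 7.5 for an hour at 37°C. Buy the E1, E2 and ubiquitin, starting with UBE2D family E2s, or UBE2L3 for RBRs. Include no-ATP, no-ligase and mutant controls.

Ligase autoubiquitination is a handy positive control. If the target stays unmodified, it may need phosphorylation or an adaptor, so try purifying it from mammalian cells. For multisubunit ligases, find a collaborator.

Because these reactions can be promiscuous, finish with a target mutant that cannot bind the ligase and show that it resists both ubiquitination and degradation.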